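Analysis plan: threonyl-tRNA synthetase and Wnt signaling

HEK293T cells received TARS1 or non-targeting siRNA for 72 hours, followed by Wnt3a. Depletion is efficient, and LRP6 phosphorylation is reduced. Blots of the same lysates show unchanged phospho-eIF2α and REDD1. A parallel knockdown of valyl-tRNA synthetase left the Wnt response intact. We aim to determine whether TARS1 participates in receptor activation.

We will first measure protein synthesis in both knockdowns, because sustained depletion can remove roughly two-thirds of it while both markers look normal. At 72 hours, we will count acid-precipitable [³⁵S]methionine/cysteine per cell after two hours of labeling in replete medium. Relative synthesis will be (knockdown − background)/(non-targeting − background), with cycloheximide-blocked cells providing background.

Any deficit will be bracketed with cycloheximide doses maintained for 72 hours and renewed daily, then with lactimidomycin. If phospho/total LRP6 falls similarly, reduced translation could explain our phenotype. Otherwise, general inhibition is unlikely to, although selective loss of a regulator remains possible.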